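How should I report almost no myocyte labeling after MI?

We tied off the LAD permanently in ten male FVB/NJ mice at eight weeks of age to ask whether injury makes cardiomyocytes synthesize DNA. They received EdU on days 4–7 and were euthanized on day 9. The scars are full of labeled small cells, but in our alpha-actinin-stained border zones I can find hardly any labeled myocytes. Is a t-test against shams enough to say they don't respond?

Label a new cohort on days 12–15, giving 200 µg EdU intraperitoneally each day and harvesting on day 17. That is approximately when cardiomyocyte DNA synthesis peaks in your model. EdU clears quickly, so first-week dosing yields around a tenth of the peak or less. Your labeled scar cells confirm delivery, but no t-test can exclude a later response.

Starting at the suture, take five sections at 500 µm intervals. Apply a Tnnt2 intronic RNAscope probe before developing EdU, since actinin can make interstitial nuclei look like myocyte nuclei. Report 100 × double-positive / all probe-positive nuclei by zone and mouse, including myocytes surviving within the scar.

Even then, expect just 0.5% or so in the border and 2% in the infarct. With k positives, counting error is about 1/√k, so 20% precision takes roughly 5,500 and 1,300 nuclei, respectively. Shams and remote muscle should stay near zero.

The peak's position has limited support, and flanking windows would let you check it. Positive nuclei show DNA synthesis without proving division.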